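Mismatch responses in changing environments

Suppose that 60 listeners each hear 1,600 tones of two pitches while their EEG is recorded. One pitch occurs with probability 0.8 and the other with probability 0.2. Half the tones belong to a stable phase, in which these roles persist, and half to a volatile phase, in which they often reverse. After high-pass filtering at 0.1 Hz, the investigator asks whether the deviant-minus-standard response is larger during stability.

Convention admits a tone only after five identical predecessors, which secures a strong expectation but discards most deviants. The survivors readily show an overall mismatch. Its change between phases, however, is smaller and measured with roughly double the error, so it can go undetected even with many listeners.

The remedy is to require two predecessors. Throughout the recording, label pitch changes after two or more identical tones as deviants, and the third member of every run as a standard.

For N independent tones with probabilities p and q, a minimum run of k gives approximately N(pᵏq + qᵏp) deviants. With 800 tones per phase, five yields about 53 and two about 128, shrinking the standard error by roughly a third. Actual counts should always be verified.

Fix the two-tone analysis in advance, covering central sites near 200 ms, and repeat it with run lengths matched between phases. Two is not a proven optimum, and its support is confined to one task in young men. Report the five-tone estimate too, comparing magnitudes and confidence intervals.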